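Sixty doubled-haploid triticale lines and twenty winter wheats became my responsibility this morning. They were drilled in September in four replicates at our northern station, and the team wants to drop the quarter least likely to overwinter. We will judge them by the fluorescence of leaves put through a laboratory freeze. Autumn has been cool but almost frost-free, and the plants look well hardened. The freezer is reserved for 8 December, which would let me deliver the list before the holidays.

The reservation is the first thing to change. By 8 December these plants will have met hardly any frost, and leaves at that stage are poor guides to survival. I could easily discard good lines. I will rebook for February, provided that weeks of frost have passed and growth has not restarted. The later date helps even when only intact leaves are picked. Perhaps thylakoids must freeze naturally before they mirror the plant's tolerance, but that is unproven.

On the day, I will work in this order.

1. I take about ten visibly healthy leaves per line from across the four replicates and seal them in bags with ice.
2. I program a dark descent from 0 to −18 °C, a four-hour hold, and a climb to 2 °C, with both ramps at 1.5 °C per hour.
3. I leave them in darkness at room temperature for 30 minutes, then capture Fo, F300 (300 µs), FJ (2 ms) and Fm with a saturating flash.
4. I derive φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
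5. I score trapping as φPo × Fo, electron transport as φPo × (1 − VJ) × Fo, and reaction-center density as both φPo × (VJ/Mo) × Fo and φPo × (VJ/Mo) × Fm. Low scores mark tender lines more dependably than Fv/Fm does.
6. Keeping wheat and triticale apart, I correlate line means for each score with dissipation, Fo − φPo × Fo. I want four negative coefficients. Anything else suggests too little acclimation, and I repeat the sampling later.
7. Once that passes, I expect each score to rise with ETo/RC = (Mo/VJ)(1 − VJ). If not, I flag possible field damage, though the ranking may still be useful.

Neither check needs survival counts, but both were devised after the fact, and badly injured foliage could defeat the assay. Any line we would regret losing gets a whole-plant regrowth test first.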